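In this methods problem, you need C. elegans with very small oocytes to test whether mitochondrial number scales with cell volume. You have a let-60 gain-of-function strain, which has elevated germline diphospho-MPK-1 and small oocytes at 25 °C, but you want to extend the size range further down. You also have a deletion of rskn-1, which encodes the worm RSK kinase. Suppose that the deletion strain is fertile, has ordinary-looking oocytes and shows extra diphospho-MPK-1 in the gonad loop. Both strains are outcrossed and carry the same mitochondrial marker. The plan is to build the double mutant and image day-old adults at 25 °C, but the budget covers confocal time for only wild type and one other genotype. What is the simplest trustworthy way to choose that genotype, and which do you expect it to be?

The tempting argument is that active MPK-1 makes oocytes small, both mutations raise it, and so the double should have the smallest oocytes. But we should ask why removing RSK raises diphospho-MPK-1. RSK is activated by ERK, and it can both carry out ERK's downstream work and feed back to restrain the pathway. Deleting it could therefore increase the staining while weakening the output that we care about.

The deletion's phenotype matters here, because it has extra active MPK-1 yet ordinary oocytes. Perhaps the increase is too small, or occurs in the wrong place, in which case removing the feedback might still enhance let-60. Alternatively, RSKN-1 may help turn MPK-1 activity into small oocytes, in which case the double would have larger oocytes than let-60 alone. Nothing we know excludes either reading, although the second explains both observations economically. More phospho-staining would not distinguish them.

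Even real enhancement might give us a disorganised gonad with few usable oocytes, since fertility of the deletion alone says little about the double. Background mutations and marker differences are lesser worries, because both strains are outcrossed and share the marker.

Fortunately, measuring oocyte size needs no confocal time. We should build the double, raise it alongside both parents and wild type at 25 °C, and measure day-old adults on an ordinary DIC microscope. About fifteen animals per genotype, scored blind at the same oocyte positions, should reveal a difference large enough to be useful. We would estimate volume from length, width and focal depth, treating each animal as a replicate. Our one precaution is to compare animals that still have sperm and are ovulating, because arrested oocytes stack and change size.

The confocal slot then goes to whichever genotype has the smallest intact oocytes. We should expect that to be the let-60 single mutant, with the double shifted back towards normal size. That suppression is an inference deserving only moderate confidence, so the DIC measurements get the final say.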